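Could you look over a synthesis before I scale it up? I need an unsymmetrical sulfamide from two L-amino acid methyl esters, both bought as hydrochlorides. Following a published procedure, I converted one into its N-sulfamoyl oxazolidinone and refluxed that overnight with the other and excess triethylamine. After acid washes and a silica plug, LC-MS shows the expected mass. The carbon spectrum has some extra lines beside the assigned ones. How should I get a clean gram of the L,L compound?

Diastereomers share a mass but can give paired carbon signals. Hot base may have inverted your α-centres, so integrate resolved methoxy proton signals before calling those lines minor.

For scale-up, heat one hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride, without base, at 60 °C for 24 hours, trapping acidic gases. Evaporate, extract into ether, filter and concentrate. Add 1.1 equivalents of its partner in dichloromethane, cool in ice, then add about 2.1 equivalents of triethylamine. Stir for 30 minutes at room temperature, wash and chromatograph. The cause is unproven, so measure the ratio again.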